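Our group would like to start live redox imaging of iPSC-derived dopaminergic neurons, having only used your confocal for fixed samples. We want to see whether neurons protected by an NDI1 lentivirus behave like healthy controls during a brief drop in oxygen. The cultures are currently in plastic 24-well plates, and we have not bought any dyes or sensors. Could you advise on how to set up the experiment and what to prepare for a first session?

I'd start with mitochondrial matrix-targeted roGFP (405/488 nm excitation ratio). NDI1 faces the matrix and, in carotid body glomus cells, turns the normal hypoxic fall in ROS there into a rise, even alongside working complex I. Neurons may differ, but measuring elsewhere could miss it.

For cytosolic NADH/NAD+, use pH-tolerant Peredox-mCherry (405 and 561 nm) in sister cultures. NAD(P)H autofluorescence reports mitochondria more directly, but needs UV or two-photon excitation.

- Plate fresh neurons on coated #1.5 glass, since plastic images poorly and releases oxygen. Transduce a week ahead, checking first that your NDI1 vector has no overlapping fluorophore, especially GFP.
- Prepare healthy (without NDI1), unprotected and NDI1 cultures in phenol red-free medium with matched glucose, lactate and pyruvate.
- We'll need to arrange a closed 37°C chamber, deoxygenated perfusion and an oxygen probe.

For the first session, bring spare controls. We'd image every 30 seconds through five minutes of baseline and ten each of hypoxia and recovery, then check roGFP with 0.1 mM hydrogen peroxide and calibrate Peredox with lactate and pyruvate. NDI1-driven respiration still needs oxygen, so compare recovery rates too.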